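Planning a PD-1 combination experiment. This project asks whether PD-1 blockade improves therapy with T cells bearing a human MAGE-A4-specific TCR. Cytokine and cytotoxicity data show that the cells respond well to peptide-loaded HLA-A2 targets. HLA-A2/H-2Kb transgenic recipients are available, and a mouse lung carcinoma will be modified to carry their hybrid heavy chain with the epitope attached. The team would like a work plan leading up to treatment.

An HLA-A2/H-2Kb single-chain trimer containing mouse β2m plus Y84A or a disulfide trap may trigger no response, leaving PD-1 blockade nothing to improve in the transferred cells.

1. Construct yours with human β2m, native Y84 and H74L, because this combination has the best support. The evidence is slim, and the decisive feature is unknown.
2. Require killing and cytokine release above an irrelevant-epitope control, because expression cannot prove recognition.
3. Only then compare T cells, antibody, both and neither, so that a negative result says something about treatment.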